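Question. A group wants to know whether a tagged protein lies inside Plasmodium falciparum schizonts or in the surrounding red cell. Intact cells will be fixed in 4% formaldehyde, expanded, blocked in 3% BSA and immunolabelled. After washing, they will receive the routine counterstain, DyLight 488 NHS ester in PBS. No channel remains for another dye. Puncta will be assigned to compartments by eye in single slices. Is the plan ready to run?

Model answer. Every assignment depends on seeing a border, and the only source of borders is a general stain used under routine conditions. Such a stain need not give one fixed picture of a specimen. Its diluent can decide which features are prominent, so a recipe that is excellent for one question may serve another badly.

Here the essential border is the parasite's surface, yet dye in plain PBS emphasises protein-dense structures such as rhoptries. An observer who takes the edge of the bright material for the edge of the parasite could score peripheral puncta as exported. The BSA block does not help, since blocked gels stained in PBS still give the density pattern.

The plan needs one change. Dilute the dye to 10 µg/mL in 3% BSA/PBS, together with the secondaries and DAPI, and incubate for 2.5 hours in the dark. This delineates the red cell membrane, parasite plasma membrane and nuclear envelope. The mechanism is unknown, so the signal should not be called a lipid label. In segmented schizonts, subtracting it from DAPI also helps separate nuclei, should counts be wanted. Before running the batch, compare both diluents on pieces of one gel and confirm that host and parasite outlines are distinct with BSA.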